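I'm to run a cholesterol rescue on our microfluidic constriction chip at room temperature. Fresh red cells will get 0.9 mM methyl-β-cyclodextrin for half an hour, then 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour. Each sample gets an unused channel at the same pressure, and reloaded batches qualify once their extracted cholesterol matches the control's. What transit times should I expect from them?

Most people would ask about debris from earlier samples slowing later ones, but a new channel each time disposes of that.

I'm less comfortable that batches qualify by what they contain, when my prediction concerns what they can do. Supplying a component is only the start of rebuilding something, and a test of the start will pass attempts that never finish. Hydra does this: with a wound held open, the AEP strain turns on head-promoting Wnt genes just as other strains do, but never makes their extra heads.

My early signal is the cholesterol total, and the unfinished business would be arranging it in the membrane. I'd be predicting too much recovery, and might read slow transit as showing that cholesterol is irrelevant.

After this add-back, content is normal, but cholesterol domains are still missing from the rim and passage through 1.2 µm filters remains impaired. A chip isn't a filter, so I can only suspect that any slowing will persist. I'll run depleted and untreated cells alongside to find out. I'll also label live aliquots of all three with the cholesterol probe mCherry-D4, 0.55 µM for 25 minutes at 20 °C, and count domains on the confocal. Both their number and their share at the rim must recover before I treat a batch as restored.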